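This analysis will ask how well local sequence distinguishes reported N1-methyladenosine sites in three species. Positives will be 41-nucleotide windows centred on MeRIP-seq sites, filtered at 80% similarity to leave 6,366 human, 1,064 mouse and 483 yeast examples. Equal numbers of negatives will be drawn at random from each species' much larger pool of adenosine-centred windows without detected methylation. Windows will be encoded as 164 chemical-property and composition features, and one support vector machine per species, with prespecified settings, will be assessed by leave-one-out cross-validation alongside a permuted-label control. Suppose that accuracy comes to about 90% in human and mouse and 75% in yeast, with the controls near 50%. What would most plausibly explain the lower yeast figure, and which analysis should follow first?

Controls near 50% would indicate that the procedure does not produce accuracy from arbitrary labels. Could yeast simply have received a difficult draw of negatives? With 966 windows, the standard error of its accuracy is roughly 1.4 percentage points, and the negatives contribute only part of that. A random sample of 483 represents its pool well, so redrawing might move the result by a point or two, far short of the 15-point gap.

Training size is the next candidate, since yeast has the fewest examples from which to learn 164 features. However, mouse matches human with only a sixth of the data, suggesting that performance has largely levelled off by about a thousand positives. Halving that number could cost some accuracy, but 15 points would be a steep loss if the yeast signal were equally strong.

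These explanations can be separated by matching sample sizes. If the mammalian models fall to about 75% with yeast-sized data, scarcity of examples is sufficient to explain the gap. If they stay near 90%, the difference lies in the yeast windows, whether through weaker sequence preferences or less accurate site calls.

The most plausible explanation is therefore that reported yeast sites have a less distinctive local sequence, with the smaller training set contributing. The first follow-up will be to subsample human and mouse repeatedly to 483 positives and 483 negatives and rerun the same cross-validation.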